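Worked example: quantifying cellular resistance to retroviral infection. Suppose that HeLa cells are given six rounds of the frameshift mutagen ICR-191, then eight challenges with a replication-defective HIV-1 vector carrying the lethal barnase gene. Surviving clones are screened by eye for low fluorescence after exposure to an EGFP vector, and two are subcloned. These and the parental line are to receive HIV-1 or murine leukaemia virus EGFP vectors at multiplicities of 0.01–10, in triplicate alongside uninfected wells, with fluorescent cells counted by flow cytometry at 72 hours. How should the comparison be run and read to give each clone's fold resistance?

If a clone were wrongly called resistant despite clean uninfected wells and a good parental titration, the unseen step would lie between integration and fluorescence: infected cells might be too dim to count.

That is unlikely here. EGFP arrives after mutagenesis, so its sequence is intact, and the clones survived eight challenges with barnase, whose toxicity is independent of fluorescence and needs little expression. Transduced cells also usually sit far above background, so a severalfold dimming would barely change the percentage positive. Severe silencing of both vectors remains possible, but partial silencing should show as positive cells crowding the gate. Complete silencing would still be resistance to productive transduction, with vector DNA measurements needed only to locate the block.

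The comparison can therefore proceed as planned. Infect equal cell numbers with the same stock and volume, defining multiplicity on parental cells. Gate live single cells against each line's own uninfected wells, confirm that positives separate clearly, and subtract background. Convert the positive fraction, f, to infectious events per cell as −ln(1 − f), then divide by the vector dose. Use doses giving roughly 1–30% positives and a proportional response, which may mean higher doses for the clones.

Fold resistance is the parental value divided by the clone's, calculated separately for each virus. For example, 10% positive parental cells at multiplicity 0.1 and 10% positive clone cells at multiplicity 1 means tenfold resistance. Avoid raw percentage ratios at high multiplicity, where parental saturation understates resistance, and report a lower bound if a clone stays at background.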